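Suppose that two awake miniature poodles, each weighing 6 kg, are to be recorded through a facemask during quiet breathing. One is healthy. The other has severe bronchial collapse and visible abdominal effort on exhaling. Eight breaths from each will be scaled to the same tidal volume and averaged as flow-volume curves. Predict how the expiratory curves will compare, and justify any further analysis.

Model answer. The curves use cumulative output as their coordinate. Whenever a process is drawn that way, its stages are sized by what they contribute, and their durations drop out of view. A stage yielding a tenth of the total gets a tenth of the width, even if it takes most of the time.

The affected poodle is likely to expel most of its air quickly, probably through abdominal effort, and that portion will fill most of its curve. The slow remainder will be squeezed against the end. Both curves may therefore look unscooped, with similar ratios of peak to mid-volume flow, and an observer could pass both dogs as healthy.

Severe collapse can produce a tail that is large in time and small in volume, so the breaths should be redrawn against time. On the flow-time plot, draw a line at 25% of peak expiratory flow. Measure from the downward crossing to the next sustained inspiration, and divide by expiratory time. Expect a median near three quarters in the affected dog and near a twentieth in the healthy one. Then plot the volume still to be exhaled against time, and divide the area beneath it by tidal volume times expiratory time. Constant flow would give 50%. Expect a little under that in the healthy poodle and roughly 20% in the affected one, after checking that drift, a leak or a resting pause is not imitating the tail.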